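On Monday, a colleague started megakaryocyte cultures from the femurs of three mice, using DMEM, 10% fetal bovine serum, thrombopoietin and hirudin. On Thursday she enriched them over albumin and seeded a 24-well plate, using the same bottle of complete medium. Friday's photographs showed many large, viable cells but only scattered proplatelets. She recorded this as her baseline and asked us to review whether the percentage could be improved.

The step to revise is Thursday's seeding. Serum was appropriate for maturation, but she should wash the enriched cells and transfer them immediately to warm, serum-free DMEM. Withdrawal appears to pause them in G1, the phase in which proplatelets emerge, so more should extend by Friday. Hirudin, normally needed for marrow cells in serum, becomes optional.

Not every laboratory sees this benefit. She should split her next three preparations between the two media and compare 24-hour percentages alongside viability and total counts, making sure that disappearing round cells do not explain any rise.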